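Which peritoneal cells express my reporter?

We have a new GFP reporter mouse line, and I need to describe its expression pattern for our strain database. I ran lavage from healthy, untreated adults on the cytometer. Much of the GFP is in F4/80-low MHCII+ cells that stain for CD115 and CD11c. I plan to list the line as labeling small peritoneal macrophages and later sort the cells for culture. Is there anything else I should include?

Include a RELMα stain before you write that entry. At rest, the gate you describe holds apparent conventional dendritic cells as well as monocyte-derived macrophages. Your reporter could be active in either or both, and CD115 cannot tell you which. Buying CD64 will not help, and CD206 gives only partial separation.

Take fresh lavage and keep it cold during surface staining so that CD115 is retained. Fix, permeabilize and stain for intracellular RELMα. Check that GFP survives this treatment, or recover it with anti-GFP. Draw the RELMα gate from a fluorescence-minus-one tube that has been through the same steps.

Now divide your CD115+ CD11c+ cells, scoring RELMα+ as macrophages and RELMα− as dendritic cells. Report the GFP+ percentage of each, mouse by mouse. Look at Ly6C in the negative group too, since immature monocyte-derived cells may land there.

The dendritic identity is inferred from sparse evidence, so confirm Flt3L dependence before claiming lineage specificity. Also, fixation kills the cells, so this stain can characterize an aliquot of your sort but cannot provide cells for culture.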